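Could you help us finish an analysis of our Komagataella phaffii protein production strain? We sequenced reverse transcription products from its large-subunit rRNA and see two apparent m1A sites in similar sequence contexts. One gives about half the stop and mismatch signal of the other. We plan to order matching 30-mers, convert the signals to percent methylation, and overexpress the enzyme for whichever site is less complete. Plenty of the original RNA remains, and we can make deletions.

A quick conversion could send you after the wrong enzyme. Reverse transcriptase sometimes reads m1A as ordinary A, and this can happen much more at one site than another despite similar contexts. Your weaker site could be less, equally or more methylated. The 30-mers cannot settle it, because even a perfectly linear response may have a different slope from native rRNA. I would spend that money on mass spectrometry.

1. Score both sites. Take a as the share of reads covering the 3′ neighbour that terminate there, and m as the mismatched share of reads covering the site. Combine them as s = a + (1 − a)m.

2. Delete each candidate methyltransferase, confirm that its signal disappears, and correct for the remaining background. Other modifications, including N6,N6-dimethyladenosine, can resemble m1A.

3. Record each occupancy as somewhere from s to 100%, assuming equal recovery of stopped and read-through cDNAs. Do not choose a favourite yet.

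4. Make the deciding measurement. Purify large-subunit rRNA from your original preparation and both single deletions, digest it, and run nucleoside LC-MS with an isotope-labelled internal standard. Moles of m1A per mole of RNA equal (m1A/A) × adenosines per molecule. Digestion erases position, so each deletion serves to reveal the surviving site.

5. Check that the two sites add up to the parent strain's total. Expect about 10% error, and choose an overexpression target only if the gap clearly exceeds that uncertainty. If the sum fails, measure isolated fragments from the parent instead.

6. Divide each s by its measured occupancy. You can use that detection probability to follow the same site semi-quantitatively in your engineered strains. Recalibrate if the reverse transcriptase or conditions change.

Unequal detection rests on little evidence, with RNA structure an untested explanation, so there is no standard adjustment. Step 6 will tell you how much your own sites differ.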